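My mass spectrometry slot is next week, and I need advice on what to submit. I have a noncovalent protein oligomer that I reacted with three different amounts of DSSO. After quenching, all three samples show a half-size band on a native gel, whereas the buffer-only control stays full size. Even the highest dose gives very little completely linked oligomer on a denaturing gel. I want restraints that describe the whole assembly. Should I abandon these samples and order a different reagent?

Find out what size they are in solution first. DSSO can leave an oligomer assembled yet liable to split as it travels through a native gel. Nobody knows how widespread that is, so test it directly.

1. Equilibrate a gel filtration column in physiological buffer, picking one that resolves half-size, full-size and double-size particles.
2. Run your control, then each reaction at a similar concentration. If the control dissociates, switch to another solution method at your working concentration.
3. Keep well-separated material eluting where the control does. Abandon a sample only if it gives too little, and ignore renewed splitting of that peak on native gels.
4. Compare reducing and nonreducing SDS gels, including the control, to account for disulfides.
5. Submit reduced monomer and oligomer bands separately. A link counts as intersubunit only if its extracted ion signal is missing from the monomer.

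The poor response to dose may simply mean that the halves share a small interface or have no lysines within reach. You can still obtain useful restraints elsewhere.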